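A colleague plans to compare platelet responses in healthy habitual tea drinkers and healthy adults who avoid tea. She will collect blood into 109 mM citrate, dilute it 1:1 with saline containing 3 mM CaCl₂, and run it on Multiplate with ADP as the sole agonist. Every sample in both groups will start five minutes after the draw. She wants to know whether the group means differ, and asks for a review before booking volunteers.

Most people would reach for the calcium diluent with citrated blood, and that works here. The choice needs rethinking when TRAP is run at about five minutes, because calcium then gives roughly 20 units less than plain saline, despite giving more from 30 minutes onward. Her only agonist is ADP, which shows no such reversal. Its early response is depressed with both diluents, and they read about the same. Since her groups are timed identically and compared only with each other, she should go ahead as planned.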